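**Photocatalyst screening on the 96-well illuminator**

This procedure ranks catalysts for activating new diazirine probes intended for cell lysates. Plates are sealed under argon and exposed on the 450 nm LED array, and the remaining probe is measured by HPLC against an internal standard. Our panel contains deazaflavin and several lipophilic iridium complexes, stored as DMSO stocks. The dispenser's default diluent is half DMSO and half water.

A quick plate run on default settings can rank deazaflavin too low. In the light it oxidises DMSO to dimethyl sulfone and degrades more rapidly, whichever instrument reads the result.

1. **Switch deazaflavin wells to PBS.** Dispense 196 µL of deoxygenated buffer, 2 µL of 10 mM probe and 2 µL of 1 mM catalyst. This matters most, because it cuts DMSO to a tolerated 2%.
2. Retain the default diluent for lipophilic iridium, which needs it to dissolve.
3. Add wells with the diluents swapped. No DMSO cutoff is known, so measure the effect directly.
4. Expose plates for 1, 2, 5 and 15 minutes, because finished reactions all look alike.
5. Add the standard and report 100 × (1 − R/R₀), where R is the probe-to-standard peak area ratio. Take R₀ from matching dark wells to allow for losses unrelated to light.
6. Compare absorption spectra from before and after exposure, since catalyst loss can mimic poor activation.
7. Verify hits on protein in aerated buffer, as probe consumption does not guarantee labelling.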